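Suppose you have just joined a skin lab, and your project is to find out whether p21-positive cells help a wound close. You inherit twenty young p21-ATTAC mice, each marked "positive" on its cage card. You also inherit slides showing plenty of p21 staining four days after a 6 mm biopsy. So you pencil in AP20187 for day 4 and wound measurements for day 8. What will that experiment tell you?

It will probably tell you very little. Those slides show when the cells are plentiful, which need not be when they are useful. Skin keeps p21 mRNA ready, and the wound edge can turn it into protein in an hour and a half. By day 4, you have missed the period when removal slows healing.

Now look at the cage cards. Does "positive" mean one copy or two? With a single 2 mg/kg injection, homozygotes can heal more slowly while heterozygotes look untreated, probably because they make too little of the killing enzyme.

So run genomic qPCR against a reference gene, calibrate to a known heterozygote, and calculate 2^(−ΔΔCt). Mate animals that score about two, and every pup will be homozygous. Give those offspring drug or vehicle just before the biopsy, and give some wild types the drug too. Compare wound areas on days 1, 2 and 3 as fractions of the starting area.

I should warn you that the evidence is thin, and labs disagree. Check for yourself by staining p21 protein at 24 hours and counting the dermis apart from the epidermis.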